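Ninety minutes in formalin makes a rat's eye firm enough to peel into layers. You might expect the bath to wash out any drug awaiting measurement, but pigmented eyes can retain most of it, for reasons nobody has established.

Boiling sounds equally fatal to the delicate bond joining the protein tag ubiquitin to a cysteine. Given plenty of material and no reducing agent, however, enough remains for mass spectrometry to identify. Rough handling often spares the little that a measurement needs.

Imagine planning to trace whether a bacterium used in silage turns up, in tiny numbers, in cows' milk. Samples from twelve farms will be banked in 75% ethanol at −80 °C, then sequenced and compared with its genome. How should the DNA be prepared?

This plan has its own alarming bath, and its own potentially durable remnant in the bacterial DNA. Assuming that ethanol leaves that DNA defenceless, you would avoid kits that digest cow DNA. Host sequences would then swamp the data, and a real link to silage could be missed.

Although the reason is unknown, host depletion can work on ethanol-preserved milk and is the better first choice. Spin down 4 mL, drain it thoroughly, resuspend in 200 µL of buffered saline and use the HostZERO kit. Tolerance is known for just one species, so try milk with and without your organism added before preservation. Sequence reagent blanks, which can expose spurious gains in families such as Pseudomonadaceae. Continue if depletion gives a larger target share than total extraction, clearly above background.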